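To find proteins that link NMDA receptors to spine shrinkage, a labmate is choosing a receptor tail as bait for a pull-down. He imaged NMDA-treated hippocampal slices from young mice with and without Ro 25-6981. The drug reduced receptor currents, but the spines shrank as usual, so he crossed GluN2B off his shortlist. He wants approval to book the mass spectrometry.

He may have discarded the right bait. Shrinkage depends on agonist binding and the GluN2B tail without needing ion flow, so an allosteric inhibitor can halve the current and leave it untouched. Before booking, he should repeat the imaging with 2 µM conantokin-G, which competes at the GluN2B glutamate site, adding it 40 minutes before recording and keeping it present throughout. He should compare baseline-normalized spine volume with vehicle 50–60 minutes after NMDA, counting animals as replicates. If the peptide prevents most of the loss, GluN2B should head his shortlist.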